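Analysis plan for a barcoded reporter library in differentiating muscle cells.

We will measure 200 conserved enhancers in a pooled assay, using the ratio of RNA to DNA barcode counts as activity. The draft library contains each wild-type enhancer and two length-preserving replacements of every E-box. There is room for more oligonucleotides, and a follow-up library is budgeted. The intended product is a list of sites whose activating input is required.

Each site will also receive two nested deletions of its neighborhood, because both replacements could cause local damage that disables the remaining enhancer. Loss under both designs will support activating input, allowing for removed neighbors and altered spacing.

Where only replacements silence, we will invert 50–80 bp around the site, with and without a replacement. Activity in both orientations of the unmutated segment, plus mutant rescue, will support disruption, whose frequency is unknown.

Before excluding any site, especially without rescue, we will mutate its neighbors alone and with the replacement. Increased or restored activity will suggest a deleted activator–repressor pair.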